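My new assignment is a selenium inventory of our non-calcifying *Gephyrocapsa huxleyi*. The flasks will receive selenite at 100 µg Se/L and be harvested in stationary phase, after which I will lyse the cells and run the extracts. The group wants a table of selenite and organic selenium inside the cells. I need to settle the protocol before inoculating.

A quick table would label selenite "intracellular" when its amount depends on how I wash. Plain saline leaves more than phosphate does, with organic selenium about the same either way. The difference is likely outside the cells, but that isn't proven.

So I'll spin the cells down and give them three centrifugal washes, each with 25 mM sodium phosphate in ice-cold 0.6 M NaCl and 2.38 mM NaHCO₃, pH 7.5. That column gets the heading "putative, wash-resistant selenite". A second column will show parallel pellets washed without phosphate.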